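The calcium indicator D3cpv is meant to let you watch the same neurons repeatedly. Delivered by virus, it lights up nearby mouse cerebellar interneurons within days, but they can degenerate within a fortnight, for reasons unknown. Anyone waiting the customary three weeks arrives too late.

Hydroxyurea is likewise supposed to pause stem-cell division in young liver flukes. After a long, heavy dose, the worms resume growing on washout, yet dividing cells remain scarce, possibly because they are dead. True stem-cell genes then fail a test that requires expression to rebound. Both methods assume that cells outlast an exposure that may be destroying them.

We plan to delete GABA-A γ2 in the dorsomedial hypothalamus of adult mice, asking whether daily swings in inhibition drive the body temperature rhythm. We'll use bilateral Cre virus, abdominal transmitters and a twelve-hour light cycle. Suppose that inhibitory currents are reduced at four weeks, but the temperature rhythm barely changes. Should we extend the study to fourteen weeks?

Waiting would lengthen the exposure, as with the indicator, and a living mouse tells me as little about these cells as a growing fluke does about its stem cells. In the nearby paraventricular nucleus, adult γ2 deletion can look clean at four weeks and kill neurons by eight to twelve, probably through excitotoxicity. I can only suspect that here, but a late flattening could be a lesion that I mistook for success.

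I'll extend only with animals set aside at weeks four, eight, twelve and fourteen for cleaved caspase-3 and neuron counts that don't rely on the viral label. Earlier recording alone won't isolate rhythmicity, since deletion also lowers average inhibition. My next experiment is therefore adult replacement with a constantly expressed γ2 copy, checking for near-normal protein around the clock and intact neurons at the end.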